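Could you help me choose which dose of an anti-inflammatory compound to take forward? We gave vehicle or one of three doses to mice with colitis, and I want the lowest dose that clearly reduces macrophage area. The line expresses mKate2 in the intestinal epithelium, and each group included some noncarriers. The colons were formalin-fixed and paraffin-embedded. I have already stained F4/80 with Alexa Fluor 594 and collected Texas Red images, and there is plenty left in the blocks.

Hold off on ranking doses from those images. Native mKate2 can stay fluorescent through fixation, embedding and dewaxing, so expect epithelium to be counted along with your macrophages. A dose that preserves epithelium could then look more inflamed.

1. Dewax and rehydrate carrier and noncarrier sections from each treatment, and mount them with only DAPI. Matching treatment matters because injury changes autofluorescence.
2. Compare all intended channels at equal exposure and display settings. Extra epithelial signal in carriers indicates reporter. Survival is known qualitatively from airway, so this tests it in colon. If you used heat retrieval, include a retrieved pair, since heat may reduce the signal.
3. Stain fresh sections for F4/80 with Alexa Fluor 647, using excitation near 640 nm. A higher threshold on the old images cannot separate equally bright signals, and masking epithelium could erase neighboring macrophages.
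4. Set the threshold from your controls, verify that unstained carriers score almost zero, and check staining specificity in noncarriers.
5. Calculate macrophage area per mouse from the new images, then compare each dose with vehicle.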